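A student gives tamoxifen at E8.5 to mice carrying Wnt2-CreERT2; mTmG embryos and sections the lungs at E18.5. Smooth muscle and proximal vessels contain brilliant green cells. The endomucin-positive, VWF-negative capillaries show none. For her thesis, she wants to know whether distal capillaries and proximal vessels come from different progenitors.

Concluding that they have separate origins would discard a real fate, because these progenitors do make capillary endothelium.

Suppose N driver-expressing progenitors supply the capillaries examined, and each recombines independently with probability p. The chance that none is labeled is (1 − p)^N, roughly exp(−Np). If Np is 4, that chance is about 2%. Make p twentyfold smaller and it exceeds 80%, with ancestry unchanged. Brightness appears nowhere in this formula, so brilliant proximal cells offer no reassurance.

Rosa26 reporters can differ that much. With this driver, the dimmer R26R-EYFP recombines far more readily than mTmG.

She must therefore vary the reporter while holding the pulse fixed. She should cross driver heterozygotes to EYFP/mTmG mice and compare labeled cells per live cell by flow cytometry within several litters. Next, she should stain thick single-reporter sections with anti-GFP and divide labeled capillary cells by all labeled cells. Independent markers, driver expression at induction, and tamoxifen-free controls verify the fate. Since p remains below one, the fraction of capillary cells labeled is a lower bound.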